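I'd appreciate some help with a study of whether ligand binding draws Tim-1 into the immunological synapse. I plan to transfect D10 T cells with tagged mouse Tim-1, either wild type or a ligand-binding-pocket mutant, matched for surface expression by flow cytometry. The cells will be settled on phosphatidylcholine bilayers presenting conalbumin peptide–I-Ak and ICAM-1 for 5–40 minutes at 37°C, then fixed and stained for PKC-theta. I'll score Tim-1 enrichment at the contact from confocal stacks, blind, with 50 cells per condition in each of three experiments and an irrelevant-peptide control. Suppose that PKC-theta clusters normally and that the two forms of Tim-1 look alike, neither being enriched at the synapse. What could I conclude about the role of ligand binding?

Let's draw the two sides of the contact. Our readout reports where tagged Tim-1 sits, and for binding to pull it inward, the opposing surface must offer a ligand. The Tim-1 pocket binds phosphatidylserine in a calcium-dependent way, and Tim-4 is another proposed partner. Our bilayer contains phosphatidylcholine, peptide–MHC and ICAM-1. Phosphatidylcholine does not substitute for phosphatidylserine, so neither form of Tim-1 has anything there to bind.

Could the cells supply the ligand? Activated T cells can expose some phosphatidylserine, and debris carries it, but that is an uncontrolled source and would not reproduce ligand anchored on a presenting cell. Normal PKC-theta clustering shows that antigen recognition works, but says nothing about pocket occupancy.

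Now suppose ligand binding has no role in recruitment. We would see wild type and mutant looking alike. Suppose instead that it drives recruitment strongly. On this bilayer we would still see them looking alike, so the comparison cannot distinguish the two possibilities.

We can conclude only that TCR and LFA-1 engagement is insufficient to enrich tagged Tim-1 under these conditions. The role of ligand binding remains untested. We should compare bilayers with and without roughly 5–10 mol% phosphatidylserine in calcium-containing buffer, confirm its accessibility with annexin V on parallel bilayers, and verify that tagged wild type binds it while the mutant does not. Anchored Tim-4 could be a separate arm. Enrichment of wild type alone, only with ligand present, would support ligand-driven recruitment, while no enrichment would then be an informative negative for that ligand.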